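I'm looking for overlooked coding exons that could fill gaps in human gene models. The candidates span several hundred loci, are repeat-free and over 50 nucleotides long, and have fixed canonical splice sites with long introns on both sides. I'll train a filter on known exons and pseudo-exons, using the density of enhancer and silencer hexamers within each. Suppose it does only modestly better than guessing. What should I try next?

Before shopping for new motifs, look at what the filter is allowed to see. It gets a value from inside each object and nothing about the setting. When settings differ, one threshold is too lenient in some and too strict in others, and refining the inside measurement can't supply the missing reference.

For you, that means admitting pseudo-exons wherever the whole intron has an exon-like composition, and rejecting true exons in less favourable sequence. Your gene models would gain false pieces and keep their gaps.

The useful fact about human exons is that the flanks lean the opposite way, with fewer enhancers and more silencers. Most pseudo-exons resemble what surrounds them. So keep your lists and replace each density with a normalized difference.

Drop the first and last 3 exon nucleotides. Take 100 nucleotides from each intron, avoiding the 20 before the acceptor junction and the 6 after the donor junction, where splice signals skew composition. Scan the segments separately, counting overlapping matches once per position. With De as exon coverage and Di as pooled flank coverage, use (De − Di) / max(De, Di).

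Expect useful but imperfect discrimination, with an ROC area around 0.75 and the larger gain for silencers. Combining both contrasts with splice-site strength by logistic regression is untested but worth trying, so compare that with your original filter on held-out data.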